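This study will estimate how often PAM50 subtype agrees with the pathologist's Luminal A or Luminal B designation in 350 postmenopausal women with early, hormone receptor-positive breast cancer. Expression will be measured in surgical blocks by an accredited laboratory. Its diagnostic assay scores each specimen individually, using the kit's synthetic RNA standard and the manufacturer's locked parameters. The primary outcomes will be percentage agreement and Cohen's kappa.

The usual approach is to accept each tumour's first PAM50 call, which is a weakness when expression has been centred on medians from a randomly drawn subset of the cohort. In RNA-seq and microarray pipelines built that way, another draw shifts the reference and reassigns tumours that lie almost equally close to two subtypes.

In this study, each specimen is scored alone against a fixed standard with locked parameters. No tumours are drawn to form a reference, and a woman's result is the same whoever else enrols. That source of variation is therefore absent, and the calls will be used as issued.

We will cross-tabulate the assay subtype against the pathologist's designation, counting HER2-enriched and Basal-like results as disagreements. Percentage agreement will be the number of matching pairs divided by the number of women with both results, multiplied by 100. Kappa will be observed agreement minus chance agreement, divided by one minus chance agreement, with agreement expressed as a proportion. Both will be calculated directly from the laboratory's reported subtypes and presented with 95% confidence intervals.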